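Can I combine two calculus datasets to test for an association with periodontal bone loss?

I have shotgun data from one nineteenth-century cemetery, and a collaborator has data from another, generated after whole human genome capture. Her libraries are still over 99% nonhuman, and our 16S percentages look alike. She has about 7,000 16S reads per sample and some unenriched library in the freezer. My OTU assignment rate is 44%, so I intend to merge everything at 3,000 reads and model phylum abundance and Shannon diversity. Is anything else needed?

Recalculate her usable depth before merging, because your cutoff could remove her whole cemetery. In captured calculus, apparent 16S reads may be assigned to OTUs only about half as often as in shotgun data. This can happen with very little human DNA, a normal 16S percentage and even longer human fragments. Nobody has established why.

1. Forecast her yield with assigned reads = N × p × r. N is her 16S count, p is the shotgun assignment rate, and r is the after-to-before ratio of assignment rates. Borrowing your p and taking r = 0.5 gives 7,000 × 0.44 × 0.5, or about 1,500 reads.

2. Get those frozen libraries out. Sequence several, and analyze them alongside their captured versions with identical settings. Tabulate both the 16S proportion and the assignment rate, then calculate r. Comparing her cemetery with yours cannot do this job, since preservation may differ. The default of 0.5 has narrow support and is untested for mitochondrial capture, SNP panels or other capture protocols.

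3. If you really need 3,000 assigned reads, cost out about double her present sequencing. Inspect duplicate levels first, as capture can raise them enormously and extra sequencing may add few unique reads.

4. Where assignment has dropped, screen the failures for host sequence, low complexity and chimeras.

5. Let the assigned counts determine your common rarefaction depth, and compare each captured library with its uncaptured partner at that depth. Phylum proportions will probably agree, so simply lowering the cutoff may rescue your abundance model.

6. Test Shannon diversity in those same pairs before pooling for that outcome. Agreement among phyla does not validate diversity, genera or gene functions.

Keep cemetery in the bone loss model too, remembering that in your design its effect cannot be separated from library treatment.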